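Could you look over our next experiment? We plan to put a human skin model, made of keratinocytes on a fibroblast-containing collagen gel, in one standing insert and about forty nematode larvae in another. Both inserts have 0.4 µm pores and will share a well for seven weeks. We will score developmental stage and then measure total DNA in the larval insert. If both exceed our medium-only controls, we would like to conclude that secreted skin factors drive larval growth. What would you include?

I would include a direct test of whether the skin's cells stay away from the larvae. In this kind of culture, cells can appear in the larval insert and embed living larvae in cells and matrix, sometimes as early as three weeks. Your layout would then no longer show that secreted factors were responsible, and your DNA assay would count the newcomers too. Experience differs from lab to lab, so find out what happens in yours.

1. Build the skin model from cells carrying a stable marker that the larvae lack, such as a genetic fluorescent label. Mark both the fibroblasts and the keratinocytes.

2. Place some larvae beside the marked tissue, and others in separate wells beside cell-free collagen gel.

3. Handle both groups identically for the entire seven weeks. A shorter pilot would not tell you about the samples you intend to measure.

4. Image both groups for the marker before extracting DNA. Do this even if the larvae look healthy, because the covering appears not to harm them.

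5. If larvae beside the tissue carry marked cells, separation has failed. Report any developmental difference as an effect of co-culture with contact not excluded, and do not present the extra DNA as larval growth. If the marker is clear in the tissue and absent from the larval inserts, you have support for your intended reading.

6. If cells cross and you still need to test secreted factors, first try giving separately housed larvae filtered medium from the skin model. That keeps the tissue's cells out, but it loses two-way signalling and may lose unstable factors, so a negative result would not rule out a soluble effect.

Don't count on a finer membrane, since the route the cells take is unknown. Put your effort into labelling the cells before you cast the next gels.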